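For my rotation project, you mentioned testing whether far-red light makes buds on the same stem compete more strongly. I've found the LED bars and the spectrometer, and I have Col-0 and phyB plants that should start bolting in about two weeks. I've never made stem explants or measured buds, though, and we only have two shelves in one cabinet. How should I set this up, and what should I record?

I'd compare two-node explants of both genotypes under white light with and without added far-red, one treatment per shelf.

1. Set up the lights now, with far-red on the lower shelf and an opaque divider that allows airflow. Aim for red to far-red ratios above 2 and around 0.2, matching photosynthetic light (about 100 µmol/m²/s), temperature (21°C) and 16-hour days.
2. Practise on spare plants. Take young bolts with two cauline buds under about 2 mm, remove the apex and keep the leaves. Stand each through a pierced lid in a tube of ATS nutrient solution, inside a clear, humid box.
3. Aim for twenty explants per genotype per treatment, with positions randomised. Collect by stage, as phyB usually bolts earlier.
4. Measure both buds daily for ten to twelve days with a ruler or scaled photographs, topping up the tubes. Record starting lengths, internode length, spectra, temperatures and any wilting.
5. Divide the longer branch's length by the sum of both: 0.5 means equal lengths and 1 means complete dominance. Score only explants where a bud grew out, and report their percentage. Also record which bud wins and total growth, to distinguish competition from general inhibition.
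6. Plot each explant's bud lengths over time. If the leader stops and the other catches up, a low final score can hide strong competition, so count those cases and compare daily scores too.

Stronger competition should raise the Col-0 score, while phyB may start high and respond less. Plan three runs, swapping the lights between shelves to separate treatment from position, and sow the next batch now.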